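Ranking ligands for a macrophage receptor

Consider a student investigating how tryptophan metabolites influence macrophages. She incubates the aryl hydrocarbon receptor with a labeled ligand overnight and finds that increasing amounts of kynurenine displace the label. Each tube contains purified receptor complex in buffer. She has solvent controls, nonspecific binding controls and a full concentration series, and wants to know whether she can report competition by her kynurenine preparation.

A hasty reading that credited a macrophage-made product would be wrong here. That concern arises when living macrophages gain CD206 after nine or ten days in kynurenine, probably through quinolinate and a proposed NMDA receptor/Foxo1/PPARγ route. In such cultures, one first blocks conversion and asks whether quinolinate restores the response. These tubes hold purified receptor and no converting enzymes, so the ordinary analysis applies. Subtract nonspecific binding, fit the competition curve and report the concentration giving half-maximal displacement. Limit the conclusion to binding.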